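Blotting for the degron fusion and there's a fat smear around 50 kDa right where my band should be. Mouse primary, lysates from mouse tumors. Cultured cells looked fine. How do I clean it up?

That is almost certainly mouse IgG heavy chain from blood in the tumors, picked up by your anti-mouse secondary. It runs at about 50 kDa and would be absent from cultured cells. Confirm it by probing a spare lane with secondary alone, which should reproduce the smear, often with a light chain band at 25 kDa.

The cleanest fix is a rabbit primary against the tag or protein, with an anti-rabbit secondary cross-adsorbed against mouse IgG. A primary directly conjugated to HRP also works. To keep your current antibody, use a light-chain-specific anti-mouse secondary, or a conformation-specific one such as TrueBlot with fully reduced, boiled samples. Start with a fresh membrane, since stripping can leave signal behind.

If some smear persists, preclear the lysate with protein A/G beads for 30 to 60 minutes at 4 °C before adding sample buffer. Perfusing with PBS before future harvests helps too.

If the secondary-only lane is clean, suspect overloading or proteolysis, and load 10 to 20 µg of freshly prepared lysate with protease inhibitors. Either way, run your cultured cell lysate and, if you have one, a tumor lacking the fusion alongside, so you can identify the real band.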